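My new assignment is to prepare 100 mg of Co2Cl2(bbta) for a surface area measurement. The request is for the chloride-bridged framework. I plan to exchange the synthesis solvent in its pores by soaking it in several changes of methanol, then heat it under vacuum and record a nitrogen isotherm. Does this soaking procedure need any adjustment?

I remember that soaking this framework in aqueous KOH to replace its chloride can leave significant Co(OH)2, on limited diffraction evidence and with results varying by lab. That job calls for ammonia and a diffraction check. Whether the cobalt comes off the linker or is left over from synthesis, the problem depends on adding base. My soaks contain only methanol, and the chloride stays in place, so there is no added hydroxide to strip or precipitate cobalt. I'll do the usual methanol changes, activate under vacuum and run the isotherm.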